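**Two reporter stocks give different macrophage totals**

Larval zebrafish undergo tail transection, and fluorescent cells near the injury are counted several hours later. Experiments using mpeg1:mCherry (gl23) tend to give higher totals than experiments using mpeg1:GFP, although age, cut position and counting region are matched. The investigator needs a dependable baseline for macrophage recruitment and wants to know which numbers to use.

**Likely cause:** The red total probably includes neutrophils. With gl23 and mpx:GFP (i114), expect around 15% of all labeled cells at a six-hour tail wound to be neutrophils showing both colors. With the colors swapped, expect only a couple of percent. Higher resolution or a nuclear label will not correct a mistake in cell identity.

**Remedy:**

1. Pair each macrophage line with an mpx reporter of the other color.
2. Image the whole tail depth in both channels, calibrating on single-transgenic siblings.
3. Within matched regions, examine each slice for mpeg1-only, mpx-only and evenly double-labeled cells. Resolve overlapping neighbors, and disregard engulfed specks when assigning color.
4. Use mpeg1-only cells as the macrophage baseline. Add the other two classes together for neutrophils.
5. Divide double-labeled cells by all labeled cells to document the overlap in each group.

**Verification:** These proportions come from a single laboratory and depend on the injury, so establish your own. Double-labeled cells should outpace macrophages in a timelapse. If the stocks still disagree, check against a csf1r reporter with pigment cells excluded.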